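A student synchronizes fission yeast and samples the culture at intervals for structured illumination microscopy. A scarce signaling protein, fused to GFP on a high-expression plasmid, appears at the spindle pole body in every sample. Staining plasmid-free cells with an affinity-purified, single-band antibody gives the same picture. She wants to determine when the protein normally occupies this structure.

1. Does the agreement establish continuous residence?

It does not, at any resolution. Overexpression may extend residence, while the antibody might also recognize a similarly sized permanent component. Staining depleted cells would test that conjecture.

2. Which experiment would establish the timing?

She should tag the chromosomal gene under its own promoter, check that growth and mitosis remain normal, and film individual cells with a spindle marker.

3. What should she change if the spot is faint?

She should use tandem mNeonGreen, because raising expression would bring back the original ambiguity.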